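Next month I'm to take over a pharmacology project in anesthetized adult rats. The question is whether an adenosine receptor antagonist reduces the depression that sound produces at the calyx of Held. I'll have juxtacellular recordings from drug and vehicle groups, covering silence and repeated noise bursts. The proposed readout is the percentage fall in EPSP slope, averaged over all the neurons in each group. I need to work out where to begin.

I can only detect reduced depression if the controls depress to begin with. In anesthetized mice, that varies with strain and spontaneous firing, and fast-firing calyces can show very little. I don't know that rats behave alike, which makes a few vehicle animals the right place to start.

For each neuron I'll calculate the mean maximum EPSP slope over the last 50 ms of the first burst, divide by the pre-sound value, and graph the result against the firing rate in silence.

If plenty of cells depress clearly, our rats will serve. If nearly all fire fast and barely weaken, a strain with quieter cells is the first thing to try. If slow cells barely weaken either, I'll examine hearing and sound-driven rates before considering an intrinsic property of these synapses.

Should depression be concentrated in slow cells, the proposed overall average could bury a drug effect. I'll therefore save every neuron's spontaneous rate, fix a boundary from the pilot graph, with 20 Hz as my starting guess, and compare drug with vehicle within each band.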